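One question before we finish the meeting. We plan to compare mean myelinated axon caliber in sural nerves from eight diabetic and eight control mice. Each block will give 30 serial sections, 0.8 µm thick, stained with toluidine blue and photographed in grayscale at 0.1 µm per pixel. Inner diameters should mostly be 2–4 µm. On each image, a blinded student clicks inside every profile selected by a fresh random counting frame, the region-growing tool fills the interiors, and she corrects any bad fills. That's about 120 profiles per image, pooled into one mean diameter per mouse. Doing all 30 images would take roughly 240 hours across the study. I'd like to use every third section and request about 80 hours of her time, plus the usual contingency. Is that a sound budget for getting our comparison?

The arithmetic holds. Sixteen mice at 30 images each give 480 images, or half an hour per image, so 160 images would take 80 hours. Resolution is adequate, since a typical interior spans 20 to 40 pixels. Dark myelin should contain the fills in grayscale, and blinded correction deals with leaks. Skipping sections cannot disrupt the tool, because each image is seeded independently.

What remains is how much each additional image buys. Very few profiles would leave each mouse's mean noisy, while very many would consume hours refining a comparison limited by having eight mice per group. The entire stack spans only 24 µm, much less than a typical internode, so sections 2.4 µm apart show essentially the same axons. Fresh frames do pick up different ones at first, but a mouse sural nerve typically contains only several hundred to a thousand myelinated fibers. Ten frames give 1,200 measurements, many of them repeats.

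Assuming a standard deviation of 1 µm among axons, which is generous for diameters mostly between 2 and 4 µm, the sampling error of a mouse's mean is about 0.09 µm with one frame, 0.05 µm with three and 0.03 µm with ten. The true variation among mice is unknown, so a range is more useful than a single guess. If its standard deviation were 0.3 µm, using three frames instead of ten would widen the uncertainty of the comparison by about 1%. Even at a very tight 0.1 µm, the penalty would be only about 9%, for 70% less labor. Going down to one frame is less attractive, because fibers of similar size can cluster and one field may be unrepresentative. Spreading three frames over the nerve reduces that risk.

Eighty hours would therefore deliver the comparison, but it is very likely about three times what is useful. The better request is about 24 hours plus the usual contingency, covering three images per mouse, such as sections 5, 15 and 25, with frames placed from a random start so that they cover different parts of the nerve.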